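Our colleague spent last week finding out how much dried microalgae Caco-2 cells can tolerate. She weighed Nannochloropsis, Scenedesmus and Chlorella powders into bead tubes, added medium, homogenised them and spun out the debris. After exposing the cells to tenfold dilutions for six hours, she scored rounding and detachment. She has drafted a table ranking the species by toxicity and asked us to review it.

This ranking could blame the species for damage caused by residues dried onto them, possibly growth-medium salts. Removing these can raise tolerated doses from slightly to hundreds of times, so even large gaps may vanish.

She should gently suspend every powder at 10% w/v in isotonic medium, pellet at minimal speed, and repeat with fresh medium before resuspending and breaking the cells. She should then titrate washed extract, unwashed extract and washes at equivalent doses. Harmful washes and a milder extract that retains its protein and pigment would indicate removable toxicity.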